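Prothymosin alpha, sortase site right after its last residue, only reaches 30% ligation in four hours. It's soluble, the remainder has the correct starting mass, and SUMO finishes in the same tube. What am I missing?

My best bet is that you need a spacer. Prothymosin alpha ends in a run of acidic residues, and these can slow ligation when they directly precede the motif, even in a disordered protein. They may hinder the motif's leucine from entering the enzyme's hydrophobic pocket, though the mechanism is uncertain. SUMO finishing in the same tube clears the enzyme, calcium and nucleophile, and the intact starting mass excludes hydrolysis or clipping.

I'd work through it in this order:

1. Compare the two constructs' ends before recloning. Sortase works poorly when the motif's glycine is the very last residue. If SUMO has a tag after it and prothymosin doesn't, add a few residues there.

2. Insert a spacer before the motif. One glycine may be enough if you need to stay close to native, but expect hours at room temperature. Use GGGGSGGGGS if speed matters more. Prothymosin is acidic well beyond its tail, so pilot both with your real nucleophile at its intended concentration.

3. Meanwhile, try the current construct in 150, 500 and 1,000 mM NaCl at pH 7.5, keeping SUMO as the internal control and sampling early enough to see its rate. A selective improvement for prothymosin supports charge and may be all you need.

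4. Sample at one, four and eight hours. If product keeps rising, use three to five times more enzyme. If it plateaus, suspect reversal and raise the nucleophile to a 20-fold excess or more.

Follow the reactions by LC-MS, watching for hydrolysis in longer runs. Prothymosin stains poorly and has no aromatic residues, so use 214 nm for quantifying and purifying it.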